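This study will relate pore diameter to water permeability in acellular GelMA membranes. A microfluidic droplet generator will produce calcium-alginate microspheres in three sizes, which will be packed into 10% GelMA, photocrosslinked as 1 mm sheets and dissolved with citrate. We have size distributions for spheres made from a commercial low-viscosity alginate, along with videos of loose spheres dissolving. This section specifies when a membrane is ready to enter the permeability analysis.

Eligibility will depend on loss of alginate from the membrane interior. The videos cannot establish this, because citrate only releases calcium, and long chains of around 170 kDa can stay within crosslinked GelMA for days. Softening will not qualify a membrane, since it also accompanies incomplete removal.

All analyzed membranes will therefore use alginate shortened to approximately 16 kDa. We will stir a covered 20 mg/mL solution for three days at 80 °C, dialyze against water at a 3.5 kDa cutoff and freeze-dry. Sphere sizes will be remeasured with this material. Membranes will receive 48 hours in 55 mM sodium citrate in phosphate-buffered saline at 37 °C, followed by rinsing.

Because findings differ among laboratories, each sphere size will be verified using fluorescein-labeled alginate, with undegraded alginate as a control. We will image the mid-plane before and after leaching at fixed settings. Persistent central signal will trigger longer leaching and gel permeation chromatography of the alginate. Loss of signal will be reported as qualitative clearance that does not exclude traces. Pore interconnection will be assessed separately.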